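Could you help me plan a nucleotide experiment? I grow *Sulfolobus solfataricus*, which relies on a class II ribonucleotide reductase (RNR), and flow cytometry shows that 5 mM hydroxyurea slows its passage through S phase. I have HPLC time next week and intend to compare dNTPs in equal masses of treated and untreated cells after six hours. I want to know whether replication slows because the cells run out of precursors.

Hydroxyurea may spare your RNR, so expect unused dNTPs to accumulate. Your design could hide this, because dead cells lose nucleotides but still contribute mass.

Add lower doses and earlier harvests, recording viability, intact cell counts and DNA content. Filter about 3 × 10¹⁰ cells per sample into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂, and quantify all four dNTPs and all four NTPs.

First compare summed NTPs per intact cell. If they hold steady, divide each treated dNTP/ΣNTP ratio by its untreated counterpart. If they shift, use dNTPs per intact cell, since rising NTPs can also imitate a shortage. Report absolute amounts either way.

As a rough guide, expect dATP, dGTP and dTTP to double or triple relative to NTPs, while dCTP may halve. That pattern argues against general starvation, whereas several marked decreases would support it. Look for early S phase accumulation too, which can change average pools.

The evidence is thin and laboratories disagree, so confirm each direction in independent cultures.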